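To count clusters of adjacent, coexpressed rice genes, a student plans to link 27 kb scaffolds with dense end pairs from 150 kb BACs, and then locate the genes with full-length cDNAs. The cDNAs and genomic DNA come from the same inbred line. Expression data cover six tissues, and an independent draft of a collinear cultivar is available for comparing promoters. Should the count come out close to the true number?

One might fear that cultivar differences will spoil the cDNA alignments, but transcripts and genome come from one line.

The question concerns immediate neighbours, however, while the positional evidence connects points far apart. Knowing what lies five places along a row does not reveal what lies next door. Rows rebuilt from such evidence tend to split into several interlaced partial rows, with blanks wherever a member has been assigned to another.

In this plan, each BAC pair passes over four or so scaffolds. Genes within one scaffold keep their neighbours, but genes on either side of a scaffold break will often land on different super-scaffolds. Clusters crossing those breaks will be shortened, split or missed, so the count will be unreliable and long clusters will look too rare. The false gaps will also make genes seem more isolated than they are.

Local order has to be supplied before the BACs are used, since their density cannot be relied on to provide it. The student should align the scaffolds to the other cultivar's draft, which need not be highly contiguous, and join those anchored uniquely and consecutively on one of its scaffolds. Each join needs two pieces of support, and takes only order, orientation and approximate distance. BAC linking comes next, and cluster counting last. Because borrowed order can conceal a real rearrangement, any important cluster crossing such a join should be confirmed in the student's own line.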